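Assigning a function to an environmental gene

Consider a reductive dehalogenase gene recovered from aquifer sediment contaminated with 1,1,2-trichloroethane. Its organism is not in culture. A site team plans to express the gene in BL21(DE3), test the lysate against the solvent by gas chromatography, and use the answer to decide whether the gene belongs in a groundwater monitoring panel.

A negative assay says little about function unless the host can produce working enzyme, complete with cobalamin and two [4Fe-4S] clusters. BL21(DE3) can give so little activity that a useful marker is overlooked.

Begin with the codon-optimized, His-tagged gene in pTrcHisA, in DH5α carrying the B12 uptake plasmid pRSFDuet-BtuCEDFB. This helper can raise cofactor loading about twofold, although DH5α has no T7 polymerase. The better host for a new enzyme cannot be assumed, so test both strains with and without the helper. Run the chloroform dehalogenase TmrA in parallel as a positive control.

Supplement cultures with hydroxocobalamin, cysteine and ammonium ferric citrate, and induce under nitrogen for 12 hours at 15 °C. Assay lysates from equal cell masses anoxically, with 2 mM titanium(III) citrate and 2 mm-scale vials avoided in favour of filled 2 mL vials containing 2 mM methyl viologen, sampling early and overnight.

If even TmrA fails, correct the oxygen exclusion or reductant. If only the candidate fails, examine its solubility, cobalt content and other substrates before rejecting it. Assign the activity when product clearly exceeds an empty-vector background.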